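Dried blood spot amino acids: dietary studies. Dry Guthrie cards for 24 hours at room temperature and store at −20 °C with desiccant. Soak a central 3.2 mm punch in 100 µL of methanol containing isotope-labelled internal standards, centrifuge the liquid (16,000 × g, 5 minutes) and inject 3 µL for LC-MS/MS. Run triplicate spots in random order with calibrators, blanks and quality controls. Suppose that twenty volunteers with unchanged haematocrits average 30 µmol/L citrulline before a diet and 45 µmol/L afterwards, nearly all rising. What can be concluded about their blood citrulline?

The observed change is 15 µmol/L, or 50%, so an analytical explanation would need to recover half as much citrulline again from the later spots, consistently across volunteers.

One candidate is limited extraction into a small volume of methanol. A 3.2 mm punch holds roughly 3 µL of blood, containing about 90 to 135 pmol of citrulline. In 100 µL, this gives only about 1 µmol/L, far below saturation even in methanol, and the solvent exceeds the original blood volume roughly thirtyfold. Some citrulline may remain trapped in the dried matrix, which internal standards added in the solvent cannot fully correct. However, the same punch size and volume should release a similar fraction at both visits. This could bias absolute concentrations if the calibrators are not also dried spots, but would leave the ratio essentially intact.

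Storage is another candidate, since the baseline cards are presumably older. They would need to lose a third of their citrulline relative to the later cards, which is implausible for dry cards held at −20 °C over an ordinary dietary study. Unchanged haematocrit and central punching also limit differences in the blood volume sampled, while random run order guards against instrument drift.

With acceptable quality controls, the results support a real rise in whole-blood citrulline of about 15 µmol/L, or 50% on average, shared by nearly all volunteers. Attributing that rise specifically to the diet depends on the study design, including comparable sampling times relative to meals, but the measured increase itself stands.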